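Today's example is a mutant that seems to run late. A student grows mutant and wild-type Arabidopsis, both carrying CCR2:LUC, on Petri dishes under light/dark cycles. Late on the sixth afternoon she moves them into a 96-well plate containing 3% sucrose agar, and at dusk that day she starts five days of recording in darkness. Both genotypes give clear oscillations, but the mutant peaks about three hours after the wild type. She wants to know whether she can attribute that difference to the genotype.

Before answering, ask how many light/dark cycles these seedlings spent in the wells. When a loaded plate goes back into the growth cabinet, the rhythms later recorded in darkness can become weaker and peak later, by about an hour per cycle over the first few cycles. If the mutant had waited three days and the wild type had not, handling alone could have produced a delay of this size.

But look at her schedule. She loaded both genotypes in the afternoon and began recording at that dusk. Neither had any extra cycles in the wells, so that explanation is ruled out, and she can make the ordinary comparison.

First, she chooses one analysis window for both genotypes, covering at least three cycles. Hours 24 to 120 would do.

Second, she fits each seedling's trace by FFT nonlinear least squares. This gives her a period and a relative amplitude error, or RAE, which rises toward 1 as the rhythm becomes less convincing.

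Third, she reads phase from the second circadian peak of each trace and compares the genotypes, giving a confidence interval for the difference.

Fourth, she compares mean periods, because a slower clock will also reach its second peak later. The standard deviation of period tells her how precise each group is.

Fifth, as with any recording, she reports the percentage of seedlings that could not be fitted and enters each as an RAE of 1 when averaging. If all of them fit, this is simply the usual mean.

Finally, she repeats the experiment with an independent sowing on the same schedule. She has no reason to subtract anything from the delay or to add controls for waiting in the plate. If the difference holds, she should report just what she first thought, that the mutant peaks later under these conditions.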